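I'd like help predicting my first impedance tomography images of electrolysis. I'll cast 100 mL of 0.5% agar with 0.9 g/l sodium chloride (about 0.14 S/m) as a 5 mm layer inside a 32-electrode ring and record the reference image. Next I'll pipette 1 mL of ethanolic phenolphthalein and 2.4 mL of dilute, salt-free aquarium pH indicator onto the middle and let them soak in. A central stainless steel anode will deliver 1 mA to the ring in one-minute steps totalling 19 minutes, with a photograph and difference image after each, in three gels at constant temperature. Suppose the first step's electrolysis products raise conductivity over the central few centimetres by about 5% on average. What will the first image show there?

Your reference is recorded before the indicators go on, so every image will include their effect alongside electrolysis. The dye molecules themselves are too dilute to matter much, but their solvents are not.

A central patch 4–6 cm across holds only about 6–14 mL of gel, and you are adding 3.4 mL of essentially salt-free liquid. That dilutes the local salt by roughly 20–35%. The added thickness offsets much of this in a two-dimensional image, since the ions are still present. It does not offset the ethanol, which at roughly 5–10% locally slows the ions enough to cut conductivity by something like 10–25%. Evaporation will soften that loss, but diffusion across centimetres takes many hours. The remaining deficit only needs to exceed about 5% to reverse your signal.

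I'd expect the first image to show a net central decrease in conductivity, very roughly 5–20% depending on spreading and soaking time, perhaps with a less negative or positive spot at the anode. Later images should show an increase growing out of that depression, and all three gels could reproduce the artefact. Cast the indicators evenly into the gel, or let them settle until readings are stable, and take the reference immediately before applying current. You should then see the 5% rise, and an indicator-treated gel without current will reveal residual drift.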